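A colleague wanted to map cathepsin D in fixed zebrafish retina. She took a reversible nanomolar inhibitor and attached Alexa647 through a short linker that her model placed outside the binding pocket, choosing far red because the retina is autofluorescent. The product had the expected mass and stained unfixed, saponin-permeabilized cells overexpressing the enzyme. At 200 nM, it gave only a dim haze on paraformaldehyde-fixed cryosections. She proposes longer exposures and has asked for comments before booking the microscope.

Measure the conjugate's potency beside the unlabeled inhibitor before taking more pictures. A fluorophore is roughly as big as this kind of ligand and takes part in its binding, even when the linker faces solvent. Changing it can move potency by two orders of magnitude. A weak probe may still light up unfixed cells full of enzyme, and longer exposures cannot recover probe that has washed out of a section.

Use one assay for all compounds, with probe-only wells so that dye emission is not mistaken for substrate turnover. Make an Alexa488 conjugate and include it. This sulfonated rhodamine is a reasonable first alternative, although the preference comes from limited experience with BACE1 and may not transfer to cathepsin D. Some rhodamines also damage binding.

Next, confirm binding independently. In fluorescence correlation spectroscopy, adding enzyme should produce a slowly diffusing component.

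Estimate the occupied fraction as c/(c + Kd), where c is free probe. At her 200 nM, a hypothetical Kd of 10 nM gives 95%, whereas 1 µM gives 17% before any rinse. An IC50 supplies only a rough value for this calculation.

Take the better binder into fixed, permeabilized cells at 100 to 300 nM for 15 minutes at room temperature, and run unfixed cells in parallel. Check that the buffer pH suits binding to this enzyme. If only unfixed cells stain, suspect fixation and try applying the probe first. Then titrate on the actual retinal sections, where enzyme levels and background will differ.

Finally, require the signal to disappear after preincubation with about 2 µM unlabeled inhibitor and in knockout material. Retinal autofluorescence should decide the color only among probes that pass these tests.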